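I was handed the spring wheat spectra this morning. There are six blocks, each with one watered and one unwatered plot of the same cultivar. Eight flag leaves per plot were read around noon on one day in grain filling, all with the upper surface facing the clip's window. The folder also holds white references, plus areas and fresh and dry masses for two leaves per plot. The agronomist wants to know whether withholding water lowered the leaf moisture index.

My natural choice is (R860 − R1600)/(R860 + R1600), where R is reflectance. Could anything about the clipping separate the treatments on that index?

The thing I remember about wheat is that the underside of a flag leaf tends to return more near-infrared light and less at 1600 nm, probably for structural reasons. It scores wetter than the top of the very same leaf. That causes trouble when sides are mixed, or when one group was read from above and another from below.

Here every leaf had its upper surface toward the window. No difference between sides enters the comparison, so the ordinary index will do. I have no reason to request more scans or fit an optical model.

My steps are these:

1. I will confirm that the spectra are scaled to their white references and look for saturation or light leaks, noting any exclusions.
2. I will pull out reflectance at 860 and 1600 nm and calculate the index for each leaf.
3. I will average the eight leaves in each plot, since water was applied to plots. That leaves twelve values.
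4. Within each block, I will subtract the watered value from the unwatered one, then plot the six differences to spot anything odd.
5. I will run a paired t test. With mean difference d and standard deviation s, t = d/(s/√6) on five degrees of freedom, and the 95% interval is d ± 2.571 × s/√6.
6. For the weighed leaves, I will plot the index against (fresh mass − dry mass)/area to see how closely it follows actual water.

If the whole interval falls below zero, I will tell the agronomist that withholding water lowered the index, and by how much. My methods line will state the date, growth stage and surface measured.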